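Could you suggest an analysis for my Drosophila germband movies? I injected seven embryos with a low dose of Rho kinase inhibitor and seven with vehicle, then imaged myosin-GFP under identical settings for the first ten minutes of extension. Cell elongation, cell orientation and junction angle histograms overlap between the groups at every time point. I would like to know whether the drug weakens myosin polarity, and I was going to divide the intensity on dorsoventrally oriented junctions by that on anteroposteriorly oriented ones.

Your ratio will do the job. It misleads when one group is deformed differently, because a pull can swing bright junctions towards the scoring axis and raise the ratio without adding myosin. Your orientation distributions match throughout, so that explanation does not apply.

1. Set time zero at extension onset, and confirm staging against an event the drug leaves unchanged.
2. Subtract background and measure each junction's mean intensity.
3. Fix the angle classes for both groups, for example 0–30° and 60–90° from the anteroposterior axis.
4. For every embryo and frame, divide the mean of the second class by the mean of the first.
5. Plot the difference between treatments with confidence intervals, counting seven replicates per group.

Show the two class means as well, since the ratio can fall through a loss in one or a gain in the other. You can read a lower ratio as weaker polarity. Labs disagree about how much deformation itself affects recruitment, so check the histograms again if you extend the analysis beyond ten minutes.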